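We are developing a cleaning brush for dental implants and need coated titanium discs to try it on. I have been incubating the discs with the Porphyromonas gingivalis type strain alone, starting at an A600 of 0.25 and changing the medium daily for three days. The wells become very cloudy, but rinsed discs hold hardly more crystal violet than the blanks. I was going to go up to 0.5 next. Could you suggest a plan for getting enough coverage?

Try a lower density first, with 0.01 as your leading candidate. Cloudy wells and bare discs suggest that you have plenty of bacteria and poor attachment. On plastic coverslips, this strain can form less biofilm as the inoculum increases, whereas 0.01 establishes even with daily medium changes. Doubling yours could make matters worse.

That pattern comes from one laboratory and has not been quantified or explained. Titanium may behave differently, so make the next run a direct check.

1. Give brain heart infusion containing hemin and menadione at least 48 hours to reduce.
2. Grow three independent cultures anaerobically for 48 hours. Wash each once with PBS and take it up in the reduced medium.
3. From each, prepare suspensions at 0.003, 0.01, 0.03, 0.1 and 0.3. Multiply the desired A600 by the final volume and divide by the stock A600 to find how much to add. For 15 mL at 0.01, a stock reading 1.5 contributes 0.1 mL.
4. Cover the discs, including extras for DNA extraction and some that receive only medium.
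5. Keep them anaerobic for 72 hours, renewing roughly three-quarters of the liquid every day.
6. Rinse once, gently, in PBS. Stain with crystal violet, subtract the medium-only disc, and select the density that reliably retains the most dye.
7. Compare that ranking with species-specific qPCR on the extras. It detects DNA from dead cells and the matrix too, so do not treat it as a viable count.

Should any wells stay clear with nothing on the disc, investigate culture viability and oxygen exposure. Once you have a working density, recheck it whenever you alter the titanium finish, strain, medium or incubation length.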